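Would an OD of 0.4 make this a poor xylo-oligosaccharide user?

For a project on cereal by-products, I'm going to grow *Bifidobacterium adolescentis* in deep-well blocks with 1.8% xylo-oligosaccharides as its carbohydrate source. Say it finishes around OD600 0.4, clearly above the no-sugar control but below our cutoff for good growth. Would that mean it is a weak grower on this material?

Calling it weak could mistake a response to one dose for the strain's limit. Higher oligosaccharide levels sometimes lower final OD: in modified MRS, *B. infantis* ATCC 15697 reads nearly twice as high on 0.4–0.8% 2′-fucosyllactose as on 2%. Whether your pairing does this needs checking.

Your 0.4 would show that growth occurs. To grade it, compare 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2% in equal-strength medium, resuspending before you read. Measure pH before pinning any dip on acid. Then apply your cutoff near the top of the strain's own curve.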